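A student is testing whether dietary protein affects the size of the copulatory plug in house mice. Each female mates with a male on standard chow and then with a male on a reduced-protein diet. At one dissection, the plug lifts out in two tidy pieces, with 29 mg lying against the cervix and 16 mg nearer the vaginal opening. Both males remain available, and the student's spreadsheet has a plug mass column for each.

**Did the second male deposit 16 mg?**

We cannot tell. A tidy break need not follow the boundary between ejaculates. In bank voles, the cervical piece can include material from both males, with just a portion of the second male's lying behind. If that happened here, 16 mg understates his plug, and 29 mg overstates his rival's retained material equally. How often mice produce such mixtures is uncertain, and checking would require isotope labelling of one male.

**What belongs in the spreadsheet?**

The student should record both pieces by position, along with the 45 mg total, and mark both males' plug masses as missing. This mating is counted among the reported exclusions from the diet comparison. It can still enter a retention analysis, flagged as unconfirmed.

**How can the diets be compared?**

After a week or more of rest, each male should mate as a female's only partner, and that plug should be weighed. Seminal vesicle mass can substitute once it has been shown to predict single-male plug mass in these mice.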